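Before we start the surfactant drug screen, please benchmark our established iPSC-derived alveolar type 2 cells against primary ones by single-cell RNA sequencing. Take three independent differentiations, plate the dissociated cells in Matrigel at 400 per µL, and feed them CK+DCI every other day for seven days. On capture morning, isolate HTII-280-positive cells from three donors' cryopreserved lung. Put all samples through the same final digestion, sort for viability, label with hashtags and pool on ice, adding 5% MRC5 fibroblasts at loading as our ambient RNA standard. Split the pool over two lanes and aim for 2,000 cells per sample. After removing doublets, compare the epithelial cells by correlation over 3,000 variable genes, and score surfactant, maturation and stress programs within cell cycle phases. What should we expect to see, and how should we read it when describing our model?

I expect our cells to share the core type 2 program, including SFTPB, ABCA3 and NAPSA, while cycling more and expressing less SFTPC, SFTPA1, SFTPA2 and MHC class II than adult cells. I am fairly confident of that direction, given continuous CHIR and KGF, but much less sure of the size.

My main concern is where the primary cells' RNA ends up. Thawed type 2 cells are fragile and packed with surfactant transcripts, and whatever leaks into the pool will enter droplets containing our cells, potentially making them look more mature. Hashtags identify the cell, but cannot assign each transcript to its source. The fibroblasts cover this risk, because they sit in the same suspension and should make essentially no surfactant RNA. Roughly 600 of them should give a usable background estimate in both lanes.

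Could the fibroblasts themselves distort things? Added cold at loading, they have little chance to signal to the epithelium. Being untagged, they could form doublets that pass as hashtag singlets, but combined collagen and epithelial expression should reveal those during doublet removal. Scoring within cell cycle phases keeps proliferation from masquerading as immaturity. The shared digestion evens out some handling stress, although only the primary cells have been thawed and only ours have been cultured, so I cannot attribute every difference to iPSC origin. The correlation will also depend on which variable genes are selected, making the program scores more informative.

I will go ahead as designed, treating differentiations and donors as the replicates and reading surfactant expression against the fibroblast background. If the expected pattern holds, I will describe our model as type 2-like cells that express the surfactant program but are less mature than cryopreserved adult cells, without claiming that transcripts establish surfactant secretion.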